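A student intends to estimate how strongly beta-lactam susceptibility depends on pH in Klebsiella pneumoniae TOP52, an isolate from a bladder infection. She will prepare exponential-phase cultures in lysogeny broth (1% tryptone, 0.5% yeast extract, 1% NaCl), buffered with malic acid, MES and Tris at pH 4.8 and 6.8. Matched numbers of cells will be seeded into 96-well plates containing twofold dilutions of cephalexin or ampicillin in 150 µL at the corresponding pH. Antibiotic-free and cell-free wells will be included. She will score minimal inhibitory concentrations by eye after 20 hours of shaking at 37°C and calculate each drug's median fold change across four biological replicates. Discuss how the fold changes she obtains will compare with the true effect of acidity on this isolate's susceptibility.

The comparison depends on whether the wells that decide the MIC keep their assigned pH and drug concentration.

The first concern is pH drift. Klebsiella can consume malate and releases ammonia from amino acids, so a dense, aerated culture may end well above pH 4.8 despite buffering. However, shifting tens of millimolar buffer requires substantial biomass, roughly 10^8 cells per mL or more. A conventional inoculum is several hundred times lower, so cells must first grow in the drug, at the assigned pH, to about visible turbidity. Drift therefore mostly occurs in wells that would already score as growth, and should barely move the endpoint.

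The second concern is unequal drug decay. Cephalexin is less stable near neutrality than in mild acid, and Tris can promote beta-lactam breakdown. Greater loss at pH 6.8 would raise that MIC and slightly understate any protection by acid. Yet killing is largely decided in the first few hours, and even losing half the drug by 20 hours would probably shift the result by less than one dilution.

Finally, K. pneumoniae normally carries a chromosomal SHV beta-lactamase, so ampicillin MICs may be high and sensitive to inoculum. Matching cell numbers controls the latter, and any effect of pH on the enzyme is part of the isolate's real susceptibility. The dilution series simply needs to extend far enough, since an off-scale MIC gives only a bound.

The measured fold changes should therefore approximate the true effect of acidity in this medium, within the assay's resolution of about one twofold step. Shifts of fourfold or more can be taken as real, whereas a twofold shift is marginal. The plan is sound as it stands.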